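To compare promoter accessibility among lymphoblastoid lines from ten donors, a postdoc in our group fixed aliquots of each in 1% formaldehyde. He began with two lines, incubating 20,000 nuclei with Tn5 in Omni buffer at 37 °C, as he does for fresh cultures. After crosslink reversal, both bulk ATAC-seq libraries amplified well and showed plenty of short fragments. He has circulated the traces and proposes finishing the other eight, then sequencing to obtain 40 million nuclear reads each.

Formaldehyde fixation reverses the way promoter signal responds to tagmentation temperature. Going from 37 °C to 55 °C costs native nuclei roughly a quarter of their transcription start site (TSS) enrichment, whereas fixed nuclei gain about half. Crosslinks might shield chromatin from heat, but that explanation is untested. His familiar setting is thus a poor match for this question, and short fragments cannot vindicate it, because their abundance is an unreliable guide across protocols.

I recommend preparing all ten lines as follows, including the first two, since mixed temperatures would distort apparent motif accessibility between donors.

1. Take up 20,000 permeabilised nuclei in 6.6 µL PBS supplemented with 0.04% BSA.

2. Complete the reaction with 10 µL 2× Omni buffer, 0.2 µL 1% digitonin, 0.2 µL 10% Tween-20, 2 µL water and 1 µL loaded Tn5.

3. Tagment for 30 minutes at 55 °C in a thermocycler, with no agitation.

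4. Stop with 60 µL of 10 mM Tris, pH 8.5, containing 0.067% SDS and 1.33 mg/mL proteinase K. Leave at 65 °C and 1,000 rpm for 15 hours before purifying and amplifying.

The evidence behind this advice is modest, so he should first sequence a small side-by-side pilot at both temperatures. He should assess TSS enrichment, defined as peak aggregate coverage near TSSs over coverage 2 kb distant, together with mitochondrial content and the fraction of nuclear reads in an independent peak set. Used alone, the peak fraction would conceal the benefit. He should also view his promoters of interest directly.

Fixed libraries are often nearly half mitochondrial, and the hotter reaction adds to this. With a measured mitochondrial fraction m, he needs at least 40 million/(1 − m) reads per line. Enhancer coverage will dip slightly, and any advantage at CTCF sites is uncertain. If enhancers or cost became the priority, 37 °C would deserve another look.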